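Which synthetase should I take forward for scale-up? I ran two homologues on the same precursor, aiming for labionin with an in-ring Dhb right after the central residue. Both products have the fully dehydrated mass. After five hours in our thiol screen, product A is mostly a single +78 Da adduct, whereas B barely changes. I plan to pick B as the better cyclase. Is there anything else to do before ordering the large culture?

Hold the order, because A may be the one you want. Labionin can activate the Dhb beside it, probably by distorting it, so correct product may be about three quarters labeled within five hours. Choosing the least labeled sample can select against your target. B might even have lost its free Dhb through enzymatic histidine addition, which leaves the mass unchanged.

Rank the enzymes by structure. Look for no +57.02 Da shift with iodoacetamide and little fragmentation inside the ring. Then hydrolyze, derivatize and run LC-MS to tell labionin from lanthionine plus dehydroalanine. If a histidine could add, repeat with it replaced by alanine.

Next, rerun the screen with 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, including a linear Dhb control. At one and five hours, calculate f = adduct/(adduct + parent) and k = −ln(1 − f)/t. Verified labionin with a constant k of a few tenths per hour fits your target. That benchmark has only one scaffold behind it, so let the structural results decide.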